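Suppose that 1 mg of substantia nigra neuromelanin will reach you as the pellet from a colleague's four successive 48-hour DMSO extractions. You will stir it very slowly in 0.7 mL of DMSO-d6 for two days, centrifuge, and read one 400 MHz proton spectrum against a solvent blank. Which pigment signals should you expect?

Describing a solid from a single extract risks counting its surface cargo as part of it. Cell biologists meet this when loose cells lying on a cultured sheet are scored as members of the sheet. With freshly isolated neuromelanin, such cargo gives a misleading aromatic peak at 7.2 ppm, so assignments ordinarily await re-extraction and diffusion measurements.

But the readily removed material must still be there to mislead. It washes out within two or three extractions, and yours will be this pellet's fifth.

Go ahead with the single spectrum. Little pigment dissolves, so use water suppression and start with about 8,000 scans. Expect the pigment's persistent lipid, dolichol, at 1.6, 2.0 and 5.1 ppm, and no peak at 7.2 ppm.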